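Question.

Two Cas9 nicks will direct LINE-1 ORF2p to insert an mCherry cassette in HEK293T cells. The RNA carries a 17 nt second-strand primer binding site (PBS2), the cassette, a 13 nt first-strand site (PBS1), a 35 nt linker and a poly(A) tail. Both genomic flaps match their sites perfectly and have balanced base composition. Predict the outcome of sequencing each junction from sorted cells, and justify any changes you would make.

Model answer. A perfect match shows that a primer can anneal at the intended position. It doesn't exclude other positions, particularly when the enzyme itself seeks out a different sequence and forgives mismatches.

ORF2p has both habits, and its preferred sequence lies just beyond the linker. The first flap can apparently prime on the tail without being T-rich, so balanced composition is no assurance. Many PBS1 reads should therefore contain the linker, often with an A/T run or duplicated PBS1, although the cells are red. Deletions may also appear and should be tallied separately.

The size of the effect is an empirical matter, and only roughly known: expect around 50% indel-free reads at PBS1 and over 95% at PBS2. I would lengthen both sites to about 30 nt, aiming for some 80% at PBS1 with efficiency preserved, and avoid 50 nt, which lowers it. I would then resequence both ends, using windows wide enough to keep linker insertions and 40–80 bp deletions.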